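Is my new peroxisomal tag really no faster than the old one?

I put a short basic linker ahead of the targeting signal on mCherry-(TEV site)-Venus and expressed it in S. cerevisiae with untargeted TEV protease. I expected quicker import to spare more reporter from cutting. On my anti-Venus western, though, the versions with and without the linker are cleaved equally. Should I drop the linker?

Keep it until you have imaged the cells. TEV probably rides into peroxisomes bound to your reporter and cuts it there, so matching bands can hide a roughly tenfold difference in import before cleavage.

Location records which happened first: mCherry severed outside stays cytosolic, while mCherry severed inside stays punctate. At matched reporter and protease levels, outline peroxisomes using confocal Venus images. Measure B, the background-corrected ratio of peroxisomal to cytosolic mean mCherry brightness. Calculate f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume, about 0.0085. Choose the tag with higher f, the fraction imported uncut.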